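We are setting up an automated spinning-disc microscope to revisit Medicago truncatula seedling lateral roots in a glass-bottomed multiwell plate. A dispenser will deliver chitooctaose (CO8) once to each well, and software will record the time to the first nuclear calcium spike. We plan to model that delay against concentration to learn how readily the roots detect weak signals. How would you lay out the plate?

Give every concentration two sets of wells, one with acetazolamide and one with solvent. However accurate the dispenser is, it fixes only the initial dose. These roots take roughly half the CO8 out of solution in 10 minutes, so a nucleus that fires late is responding in a bath that has changed.

1. Incubate the first set in 1 mM acetazolamide, a chitinase inhibitor, for 30 minutes.
2. Incubate the second in 0.1% DMSO, and match the solvent in all wells.
3. Prepare each CO8 solution in the corresponding medium, so dispensing leaves the drug at 1 mM.
4. Keep liquid volume and root size alike, and include wells without CO8.

Expect earlier spiking and greater sensitivity in the treated set. The drug produces no oscillations by itself, and it protects only part of the CO8. That protection may account for the faster response, but the drug also inhibits carbonic anhydrases and could alter responsiveness through cell pH. Fit the two sets separately against initial CO8 concentration, and publish the fits together.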